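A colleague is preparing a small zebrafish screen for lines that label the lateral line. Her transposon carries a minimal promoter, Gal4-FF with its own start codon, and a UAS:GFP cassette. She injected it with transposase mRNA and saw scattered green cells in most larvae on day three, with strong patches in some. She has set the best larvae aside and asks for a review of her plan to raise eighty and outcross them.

Most people would simply raise the best larvae and screen their offspring, and that is the right course here.

The choice of activator would deserve a second look if this were a gene trap in which Gal4 lacked a start codon. Gal4 is then made only as a fusion to the trapped protein, at that gene's natural level, and attenuated Gal4-FF can give so little signal that a small screen finds nothing. For such a vector, Gal4-VP16 is the default, and anything weaker should be compared with it in injected embryos before founders are raised.

Her Gal4-FF has its own start codon, however, and is transcribed from a promoter in the vector. It is translated as a free protein, and it works well in that arrangement. She has no reason to rebuild the plasmid or wait for an activator comparison.

She should raise the eighty fish, outcross them when they mature, and examine the progeny for fluorescent neuromasts. Positive offspring can then be raised and outcrossed to establish stable lines.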